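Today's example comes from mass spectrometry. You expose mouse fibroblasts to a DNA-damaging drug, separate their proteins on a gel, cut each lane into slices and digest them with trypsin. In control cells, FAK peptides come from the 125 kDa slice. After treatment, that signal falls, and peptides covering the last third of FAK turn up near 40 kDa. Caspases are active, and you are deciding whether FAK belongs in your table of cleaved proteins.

Ask yourselves what the instrument has established. It has given you sequence and approximate size, and two different histories fit both. The FAK gene has an internal promoter that makes FRNK, which matches FAK from methionine 693 onward. DNA damage can switch that promoter on while FAK is removed by another route. The internal tryptic peptides are then the same as a fragment's, so you face the same ambiguity as someone using a C-terminal antibody.

The most useful thing you can do is take away the supposed parent. Repeat the experiment in cells with an upstream FAK exon disrupted, checking that the FRNK unit remains intact. If those peptides still appear at 40 kDa, they cannot have come from full-length FAK.

Then support that result. FRNK should survive a verified caspase block, its unique first exon should rise by RT-PCR, and deleting its specific noncoding region should remove the signal while sparing FAK expression. Caspases really do cut FAK in some settings, so leave your table entry unassigned until you have tested these cells.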